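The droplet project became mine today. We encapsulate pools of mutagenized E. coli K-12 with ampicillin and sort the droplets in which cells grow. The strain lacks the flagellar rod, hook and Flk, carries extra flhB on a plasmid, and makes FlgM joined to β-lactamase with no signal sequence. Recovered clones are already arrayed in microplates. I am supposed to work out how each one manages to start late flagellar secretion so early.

Retest every clone with fliP knocked out before calling it a secretion hit. Droplet growth cannot tell me the export route, and extra flhB enriches rare secY (prl) alleles that pass the unaltered fusion through Sec. I could lose around half, though that estimate is thin and comes from Salmonella, so I will count for myself. Clones that still grow get secY sequenced. For the rest, I will check fliQ, fliP and fliR and test a fliK deletion, since a partly working pore can let FliK trigger switching with nothing to measure.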